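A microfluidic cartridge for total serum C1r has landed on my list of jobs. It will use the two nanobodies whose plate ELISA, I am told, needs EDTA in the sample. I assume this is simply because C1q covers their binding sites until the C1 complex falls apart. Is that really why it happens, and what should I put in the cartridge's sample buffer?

Most people would first tune the cartridge on purified C1r/C1s and then load serum in the same buffer. That would give me no warning, since each nanobody binds the purified complex tightly even in calcium. Their ELISA nevertheless misses C1r in untreated serum. It detects it at 1:100 with 5 mM EDTA, and equally diluted EDTA plasma gives a similar signal.

I was too quick about the reason. Shielding within assembled C1 is the best bet, but a response to EDTA doesn't prove it, much less show that C1q covers a particular site. EDTA also binds magnesium, and it might be relieving a separate serum interference that needs either metal.

For the cartridge, I'll run duplicates of serum at 1:100, C1r-depleted serum and a below-saturation dose of purified protein, each with and without EDTA. Recovery and dilution checks will come before any concentrations. Provided serum rises, depleted serum stays at background and purified protein still registers, the sample buffer gets 5 mM EDTA.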